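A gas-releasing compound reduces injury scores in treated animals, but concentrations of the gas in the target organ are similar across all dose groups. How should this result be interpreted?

The compound appears protective, but you haven't shown that gas delivered to the organ is responsible. Most likely the assay missed a brief or small rise, since these gases clear quickly, escape during handling and sit on an endogenous background. With slow carbon monoxide prodrugs, for example, an effective dose may add less than the variation between animals, so flat tissue levels alone are no reason to reject or raise it. Alternatively, the gas may act elsewhere, such as on circulating immune cells, or the parent compound or a byproduct may be doing the work.

Check the vehicle group first. If all doses exceed it equally, delivery may have plateaued. If they match it, sample blood and rapidly frozen tissue earlier, perhaps at 5, 15 and 60 minutes, with a positive control.

Then repeat the study with blinded scoring and a spent compound or nonreleasing analogue. Protection by that control suggests a gas-independent effect, while protection only by the active compound supports the gas. Choose the dose on that comparison and tolerability, unless you've shown that tissue levels track protection.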